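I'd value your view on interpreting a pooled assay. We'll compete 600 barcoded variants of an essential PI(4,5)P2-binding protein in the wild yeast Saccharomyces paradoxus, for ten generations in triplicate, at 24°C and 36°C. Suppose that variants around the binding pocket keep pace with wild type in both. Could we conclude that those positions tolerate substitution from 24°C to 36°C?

That claim joins two measurements with an assumed line. If the factor being varied both strains a protein and enriches its binding partner, the true curve may sag between them. Your warm cultures might contain enough extra lipid to carry weak pocket variants along, making important positions appear tolerant.

This is conjecture for your protein. In S. cerevisiae, though, some mutants altered near Boi1's lipid pocket grow at 37°C despite failing at 35°C, possibly because heat elevates PI(4,5)P2. Defects need not deepen as temperature rises, so you could claim tolerance only at the two temperatures measured.

To say more, split the whole starting pool among 24, 30, 34 and 36°C, measuring the temperature in the flasks. Retest individually any variant that drops and then rebounds, and report fitness at each temperature separately.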